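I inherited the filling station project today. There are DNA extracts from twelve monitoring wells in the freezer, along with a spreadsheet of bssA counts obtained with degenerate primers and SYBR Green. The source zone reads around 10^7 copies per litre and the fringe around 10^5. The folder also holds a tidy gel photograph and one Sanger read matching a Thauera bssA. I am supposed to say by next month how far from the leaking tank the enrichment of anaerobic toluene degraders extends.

My first instinct is to call these counts cautious, because no primer catches every variant. But degeneracy also lets primers copy unrelated genes, and SYBR adds those to the total. The gel only tells me length. The Sanger read shows the dominant signal and could hide a crowd of rare products. Most of the distinct sequences might not be recognisable as bssA, so I have to treat the spreadsheet as possibly inflated.

Above all, I need to know what clean water reads and what is in the product. I will get uncontaminated upgradient samples and process them identically. If they read about the same as the fringe, I cannot call the fringe enriched.

Then I will deep-sequence source, fringe and upgradient products, with adapters on all primer variants in their original proportions. After merging and quality filtering, I will cluster at roughly 97% identity. The search has to use a general nucleotide database, since a bssA collection could never identify a ribosomal fragment. My first screen will be 70% identity and coverage against known bssA. I will also read the annotations and place candidates in a tree of verified references, rooted on pyruvate formate lyase.

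Each cluster then becomes target, off-target or unresolved. Per sample, f is target reads divided by all quality-filtered reads, worked out once with unresolved reads as target and once without. Does each well still stand above background when every count is multiplied by its own f? If the contrast is lost, or f is low, I will design new primers from confirmed site sequences and rerun. I must not present the multiplied values as corrected counts, because cleanup and reamplification distort the mixture.

Should sequencing miss the deadline, I will write "apparent copies, possibly inflated by non-specific amplification". I will request benzylsuccinate analysis too, since genes only establish potential.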